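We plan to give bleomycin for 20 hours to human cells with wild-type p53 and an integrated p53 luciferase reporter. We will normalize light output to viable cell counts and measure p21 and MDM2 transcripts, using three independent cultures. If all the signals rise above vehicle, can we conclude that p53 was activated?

Unequal cell numbers might distort the luminescence, but your normalization handles that. I also paused over confirming one transcriptional signal with another, because anything that disturbs their common machinery could produce a false consensus.

For p53, that can happen when a drug destabilizes nucleosomes. Intercalators including doxorubicin can then trigger the reporter without p53, and at least one triggers endogenous targets as well. The evidence across labs is mixed, so anyone using those drugs should check in p53-deficient cells.

You, however, are using bleomycin, which cuts DNA while leaving nucleosomes intact. It is the very drug used as the p53-dependent control in such checks. Run the experiment as designed, calculate induction over vehicle for each culture, and report a consistent rise in reporter and transcripts as p53 activation.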